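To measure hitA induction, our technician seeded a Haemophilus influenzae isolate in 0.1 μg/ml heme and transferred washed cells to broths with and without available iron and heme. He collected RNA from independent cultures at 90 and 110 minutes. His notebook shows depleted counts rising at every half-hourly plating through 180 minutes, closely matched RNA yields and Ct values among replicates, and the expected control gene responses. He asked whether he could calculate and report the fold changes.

Most people would go straight to the comparative Ct calculation, and here that is right. Early RNA becomes suspect when heme-starved cultures later show even a modest reproducible decline, because yields can already be erratic at peak counts. That would call for a richer seed, at about 2 μg/ml heme. His cultures kept growing for seventy minutes past the last harvest and gave reproducible transcripts, so the seed can stay as it is. He should report 2^(−ΔΔCt), taking ΔCt as hitA Ct minus gyrA Ct and ΔΔCt as depleted minus replete ΔCt.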